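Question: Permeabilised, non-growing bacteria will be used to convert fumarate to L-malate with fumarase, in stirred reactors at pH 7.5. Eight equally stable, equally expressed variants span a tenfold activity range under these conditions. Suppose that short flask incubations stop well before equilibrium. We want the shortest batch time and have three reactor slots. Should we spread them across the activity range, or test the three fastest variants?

Model answer: Choosing only the most active catalysts is risky where extra speed creates something that undermines output. In acid-to-aldehyde-to-alcohol pathways, a slow first enzyme can win in the fermenter, probably because a fast one releases reactive aldehyde more quickly than the cell removes it.

Such overload needs a harmful intermediate and a later step that falls behind. Fumarase simply adds water to fumarate, giving the final, harmless product directly, without spending ATP or NADPH. More activity just brings the mixture towards the same equilibrium sooner. A slow variant would waste a slot, so test the three fastest.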